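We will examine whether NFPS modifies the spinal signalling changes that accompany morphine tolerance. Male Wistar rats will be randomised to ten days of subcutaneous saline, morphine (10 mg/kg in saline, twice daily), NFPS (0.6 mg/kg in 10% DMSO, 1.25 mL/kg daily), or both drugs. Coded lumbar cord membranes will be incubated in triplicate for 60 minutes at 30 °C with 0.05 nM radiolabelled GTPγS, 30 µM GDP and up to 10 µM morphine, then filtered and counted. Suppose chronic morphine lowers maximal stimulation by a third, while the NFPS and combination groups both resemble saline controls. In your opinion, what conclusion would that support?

Let's follow the signal. Morphine activates receptors in the membranes, G proteins exchange GDP for labelled GTPγS, and the filter retains that label while free nucleotide washes through. The label resists hydrolysis, and cytosolic regulators are largely discarded, so we are measuring the receptor-to-G-protein signalling capacity that survives in the membranes.

Could injected morphine travel with them, raising basal binding and shrinking apparent stimulation? It would have to persist at activating concentrations through homogenisation, pelleting and dilution. That is unlikely for a readily reversible, fairly hydrophilic ligand, and we would see it in the basal counts. Carried-over NFPS has no obvious way to restore the signal, particularly as NFPS alone changes nothing.

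We also have DMSO accompanying NFPS but absent from the saline group. However, 0.125 mL/kg of DMSO daily is a small dose, unlikely to abolish this adaptation, although a morphine-plus-vehicle group would formally settle it.

Provided the combination also differs from morphine alone, we can conclude that NFPS co-treatment prevents, or largely attenuates, the loss of morphine-stimulated spinal G-protein activation, with no evident effect by itself. This fits reduced tolerance, but it doesn't distinguish preserved receptor number from preserved coupling, and preserved analgesia needs behavioural evidence.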